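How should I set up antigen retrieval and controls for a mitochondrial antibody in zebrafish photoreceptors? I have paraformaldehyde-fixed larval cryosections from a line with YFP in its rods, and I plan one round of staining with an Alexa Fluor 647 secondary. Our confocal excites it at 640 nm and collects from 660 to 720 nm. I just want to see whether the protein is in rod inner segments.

Heat the slides for 20 minutes at about 100°C in 10 mM sodium citrate, pH 6. Let them cool, then wash, block and apply your primary and secondary as you normally would. Take a section from the same line through everything except the primary, and image it at identical settings to see the background from the tissue and the secondary.

Reporter lines can cause trouble when the antibody's dye shares a channel with the fluorescent protein. In fixed zebrafish retina, YFP can still shine after citrate boiling and even borohydride bleaching, so it can pass for a 488 stain. Labs differ in what they find, and anyone wanting that channel should first compare treated, unstained sections with those of a treated non-transgenic sibling.

Your dye, however, is excited at 640 nm and collected in the far-red, where YFP does not contribute. You have no need to quench the reporter. Go ahead as planned, and read inner segment signal above your no-primary control as ordinary antibody staining.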